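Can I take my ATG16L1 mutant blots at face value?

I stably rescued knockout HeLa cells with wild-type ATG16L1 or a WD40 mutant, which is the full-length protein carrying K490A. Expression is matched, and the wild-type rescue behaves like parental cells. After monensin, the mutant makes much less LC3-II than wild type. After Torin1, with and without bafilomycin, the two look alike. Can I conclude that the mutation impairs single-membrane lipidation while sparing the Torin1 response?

The usual approach is to attribute a lost function to whatever you altered. Its flaw is that some alterations also disable distant parts of the protein.

In ATG16L1, that worry arises with deletions. The seven WD40 repeats close into one propeller, and removing one does more harm than removing them all. Canonical lipidation essentially disappears, and FIP200 binding can fail even though its site remains. Whole-domain removal can itself delay induction by hours and lower basal turnover, which one stimulated endpoint can miss. That evidence is limited and labs disagree, so check timing and turnover yourself if you ever use a truncation.

Your mutant, however, is full length and keeps all seven repeats. K490A is the preferred way to separate these pathways, so go ahead with the ordinary reading.

Normalize LC3-II to your loading control and compare the monensin-induced increases across independent experiments. For Torin1 flux, subtract the value without bafilomycin from the value with it. Then report that K490A impairs single-membrane lipidation while sparing Torin1-induced lipidation.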